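In Nicotiana benthamiana, silencing the BAK1-like (SERK) co-receptors lowers the abundance of transiently overexpressed Arabidopsis SOBIR1, an immune receptor kinase that signals there without a trigger. You might expect the opposite, because disabling SOBIR1's own kinase raises its abundance. Silencing also reduces SOBIR1-induced cell death and MAP kinase activation, but reading this purely as failed signalling overlooks the shortage of receptor. How much that shortage contributes is unknown.

The co-receptors may stabilise SOBIR1, or the silenced plants, which are severely stunted, may express introduced genes poorly.

Before interpreting a knockdown, measure the receptor. Infiltrate silenced and control plants with Agrobacterium carrying GFP-tagged receptor and the expression booster P19, each at an OD600 of 1. Include an unrelated GFP-tagged membrane protein of a different size. Blot both at about 40 hours, immunoprecipitating from equal total protein because SOBIR1 can be undetectable in crude extract.

If the receptor holds steady or rises, read the knockdown as usual. If only the receptor falls, the loss is selective, but check its transcripts before claiming destabilisation. If both proteins fall, suspect poor expression generally.

After either drop, one workable approach uses interfering, or dominant-negative, BAK1 variants in unsilenced plants:

1. Co-express the receptor with untagged Arabidopsis BAK1 D416N, which is kinase-dead, or C408Y, which is impaired in immune signalling. Include wild-type BAK1 and a neutral construct as controls. Use an OD600 of 0.5 per construct and 1 for P19.
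2. Immunoprecipitate the receptor at two days. Divide its Pro-Q Diamond phosphoprotein stain signal by its Sypro Ruby total protein signal, setting receptor without added BAK1 to 100%. Silenced plants can yield too little receptor for this measurement.
3. Check receptor abundance here too, since it isn't established that the variants preserve it. If levels differ, first try adjusting the inoculum.
4. Score cell death at three days.

Compared with wild-type BAK1, both variants reduce SOBIR1-induced cell death and phosphorylation per unit of SOBIR1. At comparable receptor levels, this pattern supports a signalling role for BAK1 without proving direct phosphorylation.

Whether the abundance drop extends to other proteins, non-autoactive SOBIR1, tobacco or other stunting knockdowns isn't established, so run the same check there. Likewise, measure native receptor in bak1 mutants before assigning a signalling role.

You can skip the abundance check if verified silencing leaves the response intact, or if you ask only whether a native response needs SERK genes by any route. To attribute a lost response to signalling itself, measure the receptor first.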